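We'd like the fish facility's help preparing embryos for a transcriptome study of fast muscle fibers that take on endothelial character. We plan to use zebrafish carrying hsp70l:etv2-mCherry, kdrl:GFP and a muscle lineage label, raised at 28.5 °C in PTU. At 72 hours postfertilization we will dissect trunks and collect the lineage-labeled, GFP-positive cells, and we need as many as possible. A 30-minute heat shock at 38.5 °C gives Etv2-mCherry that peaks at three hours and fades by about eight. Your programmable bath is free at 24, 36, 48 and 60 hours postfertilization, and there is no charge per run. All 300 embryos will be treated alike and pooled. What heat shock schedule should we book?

Each shock gives only about eight hours of Etv2, so with slots twelve hours apart, booking all four would roughly quadruple the exposure. That would raise your yield if later pulses recruited new fibers or were needed to keep the first ones GFP positive.

Recruitment depends on how readily the muscle can still change identity. At 24 hours, fast fibers are newly differentiating along much of the trunk, and a shock supplies Etv2 until about 32 hours. The next pulse would peak at 39 hours, when even the youngest trunk fibers have had most of a day to mature. I would expect responsiveness to have dropped steeply by then, and further by 48 and 60 hours. New fibers are still being added, but they are few beside the thousands already present.

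Maintenance is the stronger argument for repeating, since forty hours separate the end of the first pulse from dissection. However, Etv2 normally acts briefly and hands over to factors such as Fli1 and Erg, which sustain the endothelial program. Fibers that cross that threshold should no longer need the transgene. GFP also has a half-life of around a day, so even a fiber that stopped making it at 48 hours would retain about half its signal. Extra pulses might rescue some marginal cells, but I expect that gain to be small.

Meanwhile, every shock induces Etv2 throughout the embryo, with a risk of disturbed circulation, edema and loss of usable trunks. A 60-hour pulse would also fade only four hours before collection, potentially mixing direct Etv2 targets and heat stress recovery into your transcriptome. Because everything is pooled, you could not separate those effects afterward. PTU and the mCherry tag give no reason to alter the timing.

I would book one 30-minute shock at 38.5 °C at 24 hours and release the other slots. Stage the embryos by morphology beforehand, so that the clutch is not running several hours ahead. I am confident that 24 hours is your best slot, and moderately confident that further shocks would add too few cells to offset the losses.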